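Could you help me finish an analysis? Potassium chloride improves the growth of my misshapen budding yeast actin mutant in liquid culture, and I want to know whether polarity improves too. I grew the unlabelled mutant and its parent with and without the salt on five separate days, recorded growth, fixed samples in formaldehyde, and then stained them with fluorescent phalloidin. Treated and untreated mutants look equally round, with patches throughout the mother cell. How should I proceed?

Go ahead with the direct comparison. An actin label can hide rescue when it acts in growing cells, as expressed Lifeact-GFP may by partly correcting their shape. Your label arrived after fixation, so it could not have influenced how they grew, and no extra reporter controls are needed.

Score roundness and the fraction of small-budded cells with polarised patches while blinded to treatment. Calculate treated minus untreated values for each day, and report means with confidence intervals. If these exclude a worthwhile improvement, conclude that the salt helps growth without detectably restoring polarity.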